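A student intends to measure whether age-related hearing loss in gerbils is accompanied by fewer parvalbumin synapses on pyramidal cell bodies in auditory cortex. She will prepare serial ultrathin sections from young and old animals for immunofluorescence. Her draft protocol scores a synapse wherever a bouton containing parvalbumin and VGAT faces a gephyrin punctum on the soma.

Question 1. What does her protocol assume?

It assumes that nearly every synapse shows gephyrin. On pyramidal somata in mouse somatosensory cortex, some 20% to a third of inhibitory synapses do not, so requiring it undercounts them. Reports differ among labs, and she must check gerbil auditory cortex herself.

Question 2. How can she recognise a synapse without gephyrin?

She can require GAD, VGAT and synapsin on at least two consecutive sections, plus neighbouring GABA-A α1 on at least one, and score gephyrin later. This criterion grew out of practice and awaits direct comparison with others. It omits synapses whose α1 is undetectable.

Question 3. How should she choose between the two definitions?

In about three gerbils per age group, she should pick about 100 parvalbumin/VGAT contacts each with α1 facing the soma, blind to gephyrin. She then scores gephyrin in every plane, using nearby dendrites to verify staining and displaced channels to gauge chance. If virtually all are positive at both ages, well above chance, she keeps her draft. If high-resolution imaging confirms the negatives as synapses, she switches to the α1 definition.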